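Poor secretion of Hedgehog protein from overproducing fly cells is easily blamed on its membrane anchor. But the protein needs cholesterol to mature, the cells cannot make any, and even complete medium can supply too little, leaving precursor stuck inside.

Mouse B cells briefly deprived of serum also mislead. They switch normally to making one antibody class, IgG1, yet switch less to IgE, which depends on serum glucocorticoids. These are hormones rather than food, but in both cases a seemingly healthy culture conceals one insufficient ingredient.

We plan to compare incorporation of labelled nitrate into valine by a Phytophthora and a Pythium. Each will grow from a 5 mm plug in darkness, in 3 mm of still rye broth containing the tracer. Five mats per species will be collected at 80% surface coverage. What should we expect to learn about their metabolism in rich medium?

Only appearance vouches for this medium at harvest, and an ingredient can become scarce without visible effect. The counterpart of cholesterol or hormone is the free amino acid pool, which will be almost empty. Expect Phytophthora to incorporate many times more nitrate nitrogen than when fed, and Pythium to change little, a peculiarity no analogy predicts. We would mistake a starvation response for ordinary metabolism.

Since adding amino acids could itself alter nitrate use, harvest earlier, by measurement. Half can disappear by 20% coverage, and growth outlasts the rest. Pilot each species to find when about half or more remains relative to uninoculated broth, pool small mats, and verify the amino acids in every harvested dish.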